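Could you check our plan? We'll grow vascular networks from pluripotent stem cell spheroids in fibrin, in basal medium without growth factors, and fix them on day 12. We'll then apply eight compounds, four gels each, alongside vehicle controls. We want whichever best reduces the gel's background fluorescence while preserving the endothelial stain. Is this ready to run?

A compound screen in one minimal medium makes me pause, because a response can stay hidden when its cue is missing. Mouse pups, for example, may not approach their mother on wholly clean bedding, probably for want of familiar smells. In living vascular cultures, a drug can spare vessels in basal medium yet abolish them with VEGF and FGF2, so developmental screens need both media.

That requires cells that are still responding to signals and building vessels. Yours will be fixed before any compound reaches them, so there is no such response to miss. Go ahead with the single medium, keep exposure settings constant, and rank compounds by stain-to-background ratio.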